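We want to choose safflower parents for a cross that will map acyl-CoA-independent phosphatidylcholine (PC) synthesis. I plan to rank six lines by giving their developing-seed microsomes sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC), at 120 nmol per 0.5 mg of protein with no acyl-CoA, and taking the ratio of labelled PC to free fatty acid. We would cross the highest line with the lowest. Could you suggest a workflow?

Settle the dose first, or you may choose parents under conditions that mask the trait. Safflower microsomes make mainly PC with LPC near their native level, whereas a large excess can, on limited evidence, yield mainly fatty acid.

Measure each line's endogenous LPC and add a similar amount, probably around 5 to 6 nmol for your tubes. Compare this with ten times the pool and your 120 nmol, holding protein constant and including heated blanks. Use 0.1 M phosphate, pH 7.2, at 30 °C, and stop within 16 minutes, before LPC is exhausted.

Count diacylglycerol (DAG) as well. It can contain about a quarter of the product label and probably comes from fresh PC, so omitting it could underrate a line. Rank the lines with and without DAG added to PC. Confirm substantial sn-2 labelling with phospholipase A2, since residual acyl-CoA can also produce PC.

If dose changes the ratios, report that, and choose parents that stay far apart on both rankings at the native LPC level.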